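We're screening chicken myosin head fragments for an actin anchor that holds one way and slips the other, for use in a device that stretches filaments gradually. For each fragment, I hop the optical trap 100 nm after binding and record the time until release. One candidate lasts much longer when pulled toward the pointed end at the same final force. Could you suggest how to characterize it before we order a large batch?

First find out whether the preference survives gradual loading, since that is what your device will apply. A hop delivers its force almost instantly, and a bond may behave differently afterward even at an identical final load. The evidence for this is narrow and comes from dynein, so your myosin needs its own check.

Park the trap and drive the stage to and fro along the actin. Set stiffness times speed to 5–6 pN/s; 0.025 pN/nm at 225 nm/s suits a weak binder. Count only bonds formed with the bead centered and unloaded.

Linkages stretch, so take the loading rate r(F) from force slopes over the final 200 ms of each event. Multiply it by the probability density of rupture at F, then divide by the fraction surviving to F. This gives the detachment rate, which you should bootstrap separately for each direction. Run a known directional binder too, so that a symmetric result means something.

Plot these rates over your hop results. Order the batch if the preference persists. If it appears only with hops, don't count on it in your device.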